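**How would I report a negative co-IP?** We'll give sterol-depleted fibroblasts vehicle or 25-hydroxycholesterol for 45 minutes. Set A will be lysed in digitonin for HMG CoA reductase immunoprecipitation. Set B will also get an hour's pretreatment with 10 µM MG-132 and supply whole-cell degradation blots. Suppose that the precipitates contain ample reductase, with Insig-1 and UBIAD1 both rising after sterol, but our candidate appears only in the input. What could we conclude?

**Best answer:** Most people would fear that sterol had destroyed your bait, but ample precipitated reductase disposes of that.

I looked harder at the inhibitor, because reagents that make an observation possible can suppress what you hope to observe. Recording pipettes can undercount connections between neurons, possibly because their solution dampens transmission as they approach. Similarly, on sparse evidence, MG-132 reduces UBIAD1 binding while making reductase and Insig-1 look better, so negatives from treated cells need repeating.

For that to happen, though, the drug must reach the cells whose complexes you collect. Yours goes into set B, and your precipitates come from set A, which gets just a short stimulus. Go ahead, and read the result as you would any controlled negative: the candidate did not detectably associate with reductase at 45 minutes, under conditions that recovered two known partners.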